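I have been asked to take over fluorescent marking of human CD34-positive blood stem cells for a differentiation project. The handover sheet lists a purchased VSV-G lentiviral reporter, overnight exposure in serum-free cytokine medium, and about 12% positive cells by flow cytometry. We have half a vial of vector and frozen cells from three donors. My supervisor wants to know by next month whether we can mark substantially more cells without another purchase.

If I simply reported that we need more vector, I would be treating 12% as the best this dose can do. It only describes performance in medium of about 0.8 cP. I should try 3 cP first.

In NK cells with BaEV vectors, that change gives something like five- to eightfold more transduction, whereas raising the dose pays back poorly. For blood stem cells the evidence is preliminary, so I will promise no particular gain.

Does my envelope suit the idea? Thickening seems to require an available receptor. VSV-G would be a poor choice for NK cells, but cytokine-stimulated CD34 cells express its receptor, so I will keep our vector and prestimulate.

First I will make 3% methylcellulose in basal medium, using a grade near 56 kDa. Viscosity does not scale linearly with concentration, so I must measure it. I will time water and dilutions spanning 0.1–0.8% through a capillary viscometer at 37°C, divide each sample time by the water time, and multiply by 0.69. Interpolating log viscosity will give me concentrations for 2, 3 and 5 cP. I expect the middle one to work best.

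Next I will split each donor among those conditions and plain medium, at 100,000 cells per 200 µL. Stock volume is final volume × wanted concentration / stock concentration, with the cell suspension and vector counted in the final volume. Our stem cell cytokines will replace the IL-2 used for NK cells. I will omit enhancers and include reduced vector doses, so that saturation cannot conceal a difference.

After 24 hours I will wash with warm medium. I will wait until about day nine to measure viability, percentage positive and total live marked cells, because early fluorescence can be passively transferred protein. Colony assays will show whether differentiation has suffered.

If nothing improves, I will recheck the mixture's viscosity and receptor expression before requesting another vial.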